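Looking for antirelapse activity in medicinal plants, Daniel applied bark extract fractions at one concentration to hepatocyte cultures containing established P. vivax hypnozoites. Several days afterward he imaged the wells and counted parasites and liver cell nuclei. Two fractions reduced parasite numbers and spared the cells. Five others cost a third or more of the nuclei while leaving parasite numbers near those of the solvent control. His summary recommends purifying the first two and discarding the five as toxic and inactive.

The five fractions are unresolved, and Daniel should keep them. Injured hepatocytes often fail to clear damaged hypnozoites, which then still get counted, so an active fraction can look useless when applied too strongly. He should dilute every fraction causing about 20% nuclei loss or more tenfold and a hundredfold, regardless of its parasite count, and repeat both measurements. A fraction merits purification if parasites reproducibly decline while nuclei hold steady. Most will probably fail, and the recovery rate is unknown, but only dilution will show whether toxicity concealed something useful.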